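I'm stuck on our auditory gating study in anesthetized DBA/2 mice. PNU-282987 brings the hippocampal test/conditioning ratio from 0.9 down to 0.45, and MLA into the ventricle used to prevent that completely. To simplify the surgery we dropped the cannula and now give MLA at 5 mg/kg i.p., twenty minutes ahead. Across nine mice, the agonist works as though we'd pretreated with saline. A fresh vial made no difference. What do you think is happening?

Most likely too little MLA is reaching the hippocampus. The block vanished when you changed route, and MLA enters the brain poorly and clears quickly, so even 5 mg/kg may leave most α7 receptors free. This failure therefore doesn't argue against α7. There are three versions of that problem:

- The peak brain level is too low to compete with PNU-282987, which is likeliest. Use the lowest reliably effective agonist dose. I'd avoid pushing MLA much higher, since neuromuscular block can compromise breathing under anesthesia.
- MLA is fading during recording. Look for early block in your existing data using five-minute bins, and if it's there, shorten the pretreatment to about ten minutes.
- Intraperitoneal absorption is poor under anesthesia. Hold body temperature at 37 °C and check plasma levels. Misplaced injections wouldn't explain all nine mice.

The quickest check is three or four mice given ventricular MLA from the current vial, interleaved with saline controls. Restored block implicates the route. Results with systemic MLA vary between labs, so if you want to rescue it, measure plasma levels and brain occupancy (by ex vivo radioligand binding) at agonist injection and at the end of recording. Low plasma suggests absorption, low occupancy alone suggests penetration, and a late fall suggests timing.

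In practice, I'd return to your old ventricular dose, given as a single slow Hamilton syringe injection through a burr hole. That avoids the cannula, though you should recheck the evoked response before giving the agonist. For a systemic alternative, pilot NS-6740 (10 mg/kg s.c.), a brain-penetrant silent agonist that desensitizes α7. Confirm near-complete occupancy on your schedule and that it doesn't alter gating alone.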